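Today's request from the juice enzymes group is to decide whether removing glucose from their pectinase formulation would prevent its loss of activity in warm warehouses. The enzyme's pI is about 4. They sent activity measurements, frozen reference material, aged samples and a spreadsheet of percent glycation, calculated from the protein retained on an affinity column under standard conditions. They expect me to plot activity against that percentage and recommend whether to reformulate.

My plot will only mean something if retained protein really is glycated. Standard boronate conditions usually mean 250 mM ammonium acetate, perhaps with magnesium, and those can hold an acidic enzyme nonspecifically. I could end up blaming glucose for a buffer effect, so I need to remeasure.

I'll first isolate reference and aged enzyme by size exclusion. My starting buffer will be just 100 mM ammonium acetate, taken to pH 8.6 with sodium hydroxide, and my eluent will be the same plus 400 mM sorbitol. On our 7.5 × 75 mm Boronate-5PW, at 0.8 mL/min and 40 °C, I'll allow 6 minutes for loading, 10 for elution and 5 for cleaning with 100 mM acetic acid, followed by re-equilibration.

The decisive job is moving ammonium acetate up and down with both samples. I want the smallest reference peak I can get reproducibly. After that I'll raise the sorbitol to verify that recovery has leveled off, since enzyme left on the column would bias me low.

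For each sample, including the reference, I'll record apparent glycation as bound area over bound plus flow-through area, at 280 nm after blank correction.

Both fractions then go for intact mass spectrometry, especially as these settings have only one fungal xylanase behind them. Abundant +162 Da adducts in the flow-through would be my only reason to add salt back. In the eluate I'll watch for unglycated forms, such as a stress-induced −18 Da variant. Subtracting the reference cannot remove those, and they might themselves be inactive.

Fractions for activity assays get acetic acid immediately, because pectinase may suffer at pH 8.6. I can't simply load under mild acid, as I expect binding to vanish below about pH 6.5.

Then I'll redraw the plot and compare activity per milligram between fractions. If verified glycated enzyme is fully active, the case for removing glucose is weak.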